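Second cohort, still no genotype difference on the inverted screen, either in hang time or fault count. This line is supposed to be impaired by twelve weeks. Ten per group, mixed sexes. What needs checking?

My best bet is that the test is too easy, so look first at how many mice reach the cutoff. Mildly weak animals can often manage 60 seconds, particularly on a mesh they can hook their claws through. If most reach it, extend the limit to 300 or 600 seconds and take the best of three trials, with about 15 minutes between them. Match the wire thickness and spacing to the original report. If wild types are dropping early instead, they may be letting go deliberately, so hold the screen 40 to 50 cm above soft bedding.

Next, check whether weight and sex are hiding the effect. Lighter mutants can hang as long as stronger, heavier controls, and five of each sex gives little power if only one is affected yet. Plot the sexes separately and compare hang time multiplied by body weight, or use weight as a covariate. Fault counts have a similar trap, because a mouse that clings in one place makes hardly any. If you have video, rescore faults per step and time spent moving, blind to genotype. If the line is ataxic but still strong, count hanging by the forepaws alone separately from faults. Healthy mice do this as they climb while ataxic ones tend to hold on and pause, so including it can hide a deficit.

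The other real possibility is that the phenotype is later or milder in your colony. Regenotype the tested animals, confirm that the background matches the published one, and check copy number or repeat length if either applies. Also check that the twelve-week claim came from this test and this zygosity.

The quickest way to separate these is to retest the current mice with the longer cutoff and measure grip strength on another day, adding a narrow beam if the expected deficit is in coordination. A difference on either of those with normal hanging points to the screen. If everything is normal, retest at 16 and 20 weeks and look for the line's characteristic pathology in a few animals before breeding a third cohort. If that is missing too, refresh the colony from the supplier or frozen stock.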